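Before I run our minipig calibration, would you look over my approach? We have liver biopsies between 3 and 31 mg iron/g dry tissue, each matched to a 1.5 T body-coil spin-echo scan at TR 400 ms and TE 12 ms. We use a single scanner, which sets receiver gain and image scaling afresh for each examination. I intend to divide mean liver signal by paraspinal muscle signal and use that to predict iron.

Go ahead with the ratio. Dividing by muscle can cost precision when gain and scaling stay fixed, because it then adds muscle variability with little to cancel. Your scanner resets both at every examination, so raw liver values are not comparable, and muscle on the same slice shares the factor you need to remove. Calculate R = liver/muscle, fit ln(iron) = a + b × R, and report exp(a + b × R). Then check percentage errors against biopsy, excluding each animal in turn from the fit that predicts it.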